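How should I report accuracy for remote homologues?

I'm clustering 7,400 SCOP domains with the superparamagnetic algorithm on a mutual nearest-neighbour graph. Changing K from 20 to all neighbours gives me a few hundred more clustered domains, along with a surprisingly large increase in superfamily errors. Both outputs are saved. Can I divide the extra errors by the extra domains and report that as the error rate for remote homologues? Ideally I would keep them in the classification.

No. That ratio charges the newcomers for everything that changed. Domains you had already clustered received new edges too, and they can produce most of the increase while the newcomers are mainly correct. Your denominator also hides any domains that dropped out.

Join the outputs by domain ID and calculate:

Net extra errors = (new − old errors among shared domains) + errors among gained domains − old errors among lost domains.

Report the gained domains' accuracy directly. There is little evidence on how consistently the shared term dominates, so report that term too.

To keep the coverage while protecting existing families, increase K gradually. Using pairs with E ≤ 0.1 and d = −1/log10(E), run a full temperature scan at K=2. Save every cluster that melts without yielding two or more subclusters of at least three members. Treat those assignments as final, and substitute for each cluster the member with the lowest summed distance to the others. Run these stand-ins plus the unassigned domains at K=6, then repeat for 20, 64 and all neighbours.

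Score stand-ins where they were first assigned. Track coverage and (FP+FN)/(TP+FN), using true positive, false positive and false negative labels, and stop when additions get too poor.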